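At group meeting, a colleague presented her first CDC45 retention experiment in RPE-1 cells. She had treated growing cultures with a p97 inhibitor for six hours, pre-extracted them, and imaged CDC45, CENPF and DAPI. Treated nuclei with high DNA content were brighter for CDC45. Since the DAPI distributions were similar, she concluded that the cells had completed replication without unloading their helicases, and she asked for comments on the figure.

She should repeat the treatment on cells already labelled with EdU and measure how far they get. Six hours of p97 inhibition seems to hold cells wherever they are in the cycle, which would preserve her DAPI distributions and leave CDC45 on forks that never terminated.

A 20–30 minute pulse of 10 µM EdU, washed out before dosing, is a reasonable start. She needs coverslips from time zero, mid-treatment, six hours and the time controls finish replication, stained for EdU, DNA and phospho-histone H3. The key comparison is the increase in (mean DAPI − G1 peak)/(G2 peak − G1 peak) for undivided labelled nuclei. Labelled cells reaching 4N or G1, mitotic counts and a separate final EdU pulse complete the picture.

Her reading is supported if both cohorts advance equally and synthesis is normal. Otherwise, even DNA-matched nuclei may contain stalled replisomes, and she should test retention by depleting LRR1 or UBXN7. Any G2 gate also needs checking, because p97 inhibition dims CENPF and yields smaller G2 nuclei.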